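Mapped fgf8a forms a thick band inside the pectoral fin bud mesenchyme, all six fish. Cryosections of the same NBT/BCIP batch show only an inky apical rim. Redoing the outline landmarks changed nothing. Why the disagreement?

Trust the sections. Assuming the maps come from OPT, that inky rim is probably blocking autofluorescence and hiding the fin edge you use for landmarks. Rim signal then tends to map into the mesenchyme, and new points on the same false outline repeat the error. An opaque rim can also reconstruct too thick.

Overlay signal and anatomy before warping to separate the possibilities.

1. If the anatomy has a gap at the rim, or the band is already thick and nearly black in the raw projections, the stain is too dense. Develop a new batch for roughly a quarter and a half of the original time, aiming for translucent blue and an unbroken fin outline. Alternatively, keep the edge visible with fluorescent tyramide detection, omitting glutaraldehyde to limit background.
2. If the band is thick but the projections are not saturated, blur or a low threshold is widening it. Focus on the fin at higher magnification, check the rotation axis, and set the threshold against the rim width in your sections.
3. If it is thin until warped and the outline is intact, the fin is being stretched to fit. Register it alone with a stiffer warp, and check that the reference matches your stage and includes the apical fold.

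For specimens already stained, rescanning in near-infrared light may help if your scanner allows it, because the precipitate absorbs less there. Even with tyramide, warped maps cannot reliably separate touching layers. For that, fluorescent HCR with confocal imaging suits a structure this small and should resolve the rim cleanly.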